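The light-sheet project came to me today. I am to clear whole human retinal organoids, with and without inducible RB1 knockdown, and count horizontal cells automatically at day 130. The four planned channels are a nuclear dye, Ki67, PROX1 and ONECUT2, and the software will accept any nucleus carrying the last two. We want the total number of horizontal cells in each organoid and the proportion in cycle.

Requiring two markers sounds strict, but RB1-deficient cone precursors can stain for PROX1 and transcribe ONECUT2. They also divide, so the software could report a horizontal cell expansion where there is actually a loss. Imaging the whole volume would just count more of the wrong cells.

I will give ONECUT2's channel to a cone marker, perhaps CRX, after checking that it penetrates to the core, labels the overgrowth and spares control horizontal cells. It has to be read in the same segmented nucleus as PROX1, and I will inspect optical slices for merged neighbors.

PROX1-positive, CRX-negative nuclei become candidates, which I will total per organoid. Their cycling fraction is Ki67-positive candidates over all candidates. Double-positive nuclei get a separate tally, and dividing that by all PROX1 nuclei gives contamination for each condition. If it is high, I will test LHX1.

Candidates that still cycle need a VSX2 panel, as they could be progenitors. This classification is not benchmarked, so I will score some subvolumes by hand and seek single-cell RNA data for comparison.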